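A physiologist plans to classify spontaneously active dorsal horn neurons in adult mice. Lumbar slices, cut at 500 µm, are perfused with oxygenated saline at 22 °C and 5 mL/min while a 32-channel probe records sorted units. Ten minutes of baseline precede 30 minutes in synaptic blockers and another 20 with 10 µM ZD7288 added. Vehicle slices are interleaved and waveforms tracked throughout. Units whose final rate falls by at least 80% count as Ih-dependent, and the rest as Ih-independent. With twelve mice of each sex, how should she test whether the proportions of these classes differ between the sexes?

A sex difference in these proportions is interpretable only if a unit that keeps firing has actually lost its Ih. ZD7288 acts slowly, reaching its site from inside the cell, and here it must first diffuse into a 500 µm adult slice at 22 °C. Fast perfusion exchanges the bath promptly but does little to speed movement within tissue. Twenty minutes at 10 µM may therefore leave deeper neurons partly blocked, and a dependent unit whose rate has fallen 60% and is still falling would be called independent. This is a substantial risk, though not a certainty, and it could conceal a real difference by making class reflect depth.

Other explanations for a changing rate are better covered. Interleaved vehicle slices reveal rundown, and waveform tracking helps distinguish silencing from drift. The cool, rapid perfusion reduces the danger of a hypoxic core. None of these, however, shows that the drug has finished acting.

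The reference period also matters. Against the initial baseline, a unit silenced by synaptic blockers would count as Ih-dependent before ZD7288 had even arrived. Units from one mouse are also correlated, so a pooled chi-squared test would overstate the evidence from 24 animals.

Exposure has to be settled first, using a measurement that can distinguish a resistant neuron from an incompletely blocked one. Both may keep a steady rate, so spikes alone cannot do that. She should voltage-clamp a few deep cells under her recording conditions, evoke Ih repeatedly with hyperpolarising steps, and follow it until block is nearly complete and no longer growing.

Even an hour may be too short. Near-complete block in such slices can take roughly 90 minutes, an experimentally measured timescale that no general principle supplies. It is only loosely established, so she should schedule 90 minutes and let her own time course adjust it, lengthening the vehicle recordings to match.

She should then calculate the 80% fall against the last five minutes in synaptic blockers alone, including only units still firing then. The sexes can be compared by mixed-effects logistic regression, with slices nested within mice, and the difference in proportions reported with its 95% interval.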